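When two contributions to a measurement move in opposite directions, the measurement may stand still. A crawling worm's total bending, for example, combines its travelling wave with its turns. Around a burst of neural activity, the wave can deepen while turning subsides. Analysed separately, both shifts are clear, although their combination suggests that little has happened.

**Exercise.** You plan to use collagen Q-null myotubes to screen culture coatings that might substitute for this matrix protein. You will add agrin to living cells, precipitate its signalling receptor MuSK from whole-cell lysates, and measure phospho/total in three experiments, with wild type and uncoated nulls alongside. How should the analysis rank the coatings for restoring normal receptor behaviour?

**Solution.** The proposed score folds together two variables, and so cannot register a trade between them. In place of wave and turn, we have the amount of exposed MuSK and its degree of activation. Available evidence, though limited, indicates that the first falls and the second rises in these nulls. Ranking by closeness to wild-type phospho/total could thus reward a coating that does nothing.

A missing matrix protein can change surface receptor without changing total receptor, so the ranking needs another measurement. For every condition, biotinylate the surface of parallel unstimulated cultures and quantify captured MuSK against a stable surface control. Express surface MuSK (S), input MuSK (T) and phospho/total (R) relative to wild type. Calculate R × T/S per replicate, since a coating might also alter T. Report this beside R, and favour coatings that return both S and per-surface activation towards one.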